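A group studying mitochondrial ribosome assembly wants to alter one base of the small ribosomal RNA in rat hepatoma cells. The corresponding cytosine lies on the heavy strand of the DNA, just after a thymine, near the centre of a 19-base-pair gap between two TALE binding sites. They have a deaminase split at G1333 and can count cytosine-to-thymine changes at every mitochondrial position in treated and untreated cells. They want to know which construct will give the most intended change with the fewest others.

The usual approach attaches either half to either TALE, which wrongly assumes that the rebuilt enzyme reaches both strands equally.

Each TALE binds in a fixed direction and tethers its half, so swapping the halves probably changes how the active site faces the helix. The count at the target therefore depends on orientation. Geometry alone does not give the direction, but in practice central cytosines are favoured on the strand recognized by the TALE carrying G1333-N. For this heavy-strand target, it follows that G1333-N goes on the heavy-strand TALE and G1333-C on the light-strand TALE. The preference is established only in one mouse line, so sequence sorted rat cells a week after giving them each orientation.

Counts elsewhere combine background with unwanted deamination. Hence the ratio R = mean treated non-target frequency ÷ mean untreated non-target frequency equals one for a clean editor. Unwanted deamination grows with enzyme abundance, so a high R calls for lower expression. A 3′ hammerhead ribozyme, T2A linkage or both can bring R to about one. The intended reaction uses the same enzyme, so its yield must be measured again.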